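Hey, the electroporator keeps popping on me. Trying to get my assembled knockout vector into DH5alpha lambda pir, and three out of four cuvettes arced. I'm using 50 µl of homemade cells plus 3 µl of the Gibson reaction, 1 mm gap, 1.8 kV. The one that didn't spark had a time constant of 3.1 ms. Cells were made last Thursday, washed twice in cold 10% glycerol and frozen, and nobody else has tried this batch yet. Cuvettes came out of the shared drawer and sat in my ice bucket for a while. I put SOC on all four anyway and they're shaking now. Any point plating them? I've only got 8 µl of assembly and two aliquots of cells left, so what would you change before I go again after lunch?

Yes, plate them, especially the 3.1 ms one, since you only need one good colony. After an hour's recovery, spin down and plate all of it. The arced ones are long shots, so pool them on one plate.

The likeliest problem is salt. Three microlitres of Gibson mix is a lot, and two washes may have left the cells salty too. Your settings are fine.

Over lunch, drop dialyse 4 µl of assembly on a 0.025 µm membrane floating on water for 20 to 30 minutes, then use 2 µl. A column cleanup eluted in water also works, or just dilute 1 µl to 5 µl in water and use 1 µl. Take new, chilled cuvettes, wipe them dry and tap out any bubbles.

Pulse one aliquot without DNA first. Around 4.5 to 5 ms means the cells are clean, so go ahead with the other. If it arcs or reads below about 4 ms, wash the remaining aliquot twice in 1 ml of ice-cold 10% glycerol and resuspend in 40 µl before adding DNA.

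If that fails, heat shock 2 to 4 µl of the saved assembly into chemically competent cells (still a pir strain), or make a fresh batch with four washes.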